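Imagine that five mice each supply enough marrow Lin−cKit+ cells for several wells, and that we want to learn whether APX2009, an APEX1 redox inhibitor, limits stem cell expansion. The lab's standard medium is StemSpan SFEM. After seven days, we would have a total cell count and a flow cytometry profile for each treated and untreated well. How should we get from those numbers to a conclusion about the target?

Start from what makes up a well's yield. Total live cells multiplied by the Lin−Sca-1+cKit+CD150+CD48− fraction gives the stem cell number, N. The fraction alone is insufficient, since it can increase while N decreases.

Write N(vehicle) = S × G, where S is the donor's starting supply and G is its fold expansion in that medium. The drug adds a factor R, so N(drug) = S × G × R. Dividing paired wells cancels S and G, leaving R.

That division does not remove the medium's influence on R itself. For 2 µM APX2009, R is about one half in polyvinyl alcohol (PVA) medium. In SFEM it is indistinguishable from one, and it stays there at higher doses. More SFEM replicates would therefore only repeat the misleading answer.

It follows that each mouse must supply vehicle and drug wells in PVA too. Compute D = log(R in PVA) − log(R in SFEM) per mouse, and test the five values against zero. Negative D means greater inhibition in PVA. Judge the target by R in PVA, and confirm the reduction with 5 µM E3330.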